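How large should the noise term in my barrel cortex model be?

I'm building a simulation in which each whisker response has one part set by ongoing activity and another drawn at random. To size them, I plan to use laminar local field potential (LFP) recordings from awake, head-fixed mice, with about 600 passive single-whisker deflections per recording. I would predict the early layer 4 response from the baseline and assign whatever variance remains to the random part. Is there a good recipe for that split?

Your noise term will inherit any weakness in the predictor, and the standard predictor has one. It measures synchronization as 1–5 Hz power over 1–50 Hz power, a convention from anesthetized work that understates predictability in awake mouse barrel cortex. Tuning the numerator band raises held-out variance explained by about half. With the standard band, your simulation would be too random and too weakly tied to ongoing activity.

Do this separately for every recording:

1. Pick one LFP channel near layer 4. Once the band is tuned, combining channels gains nothing, and current source density predicts worse. Make sure no filter smears the response into earlier samples.
2. Lock away 30% of the trials, about 180 in your case.
3. Express the first 25 ms of each response relative to its onset voltage. Fit two principal components to the training responses and sort each component's weights into quintiles.
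4. Get activation, in millivolts, by subtracting the mean LFP between −1000 and −200 ms from the mean over the last 10 ms before deflection.
5. Compute the spectrum of the preceding 2 s. Divide power between 1 Hz and a candidate cutoff by 1–50 Hz power, for cutoffs from 5 to 40 Hz.
6. Feed activation and each ratio to a Gaussian-kernel support vector machine (scale 3, box constraint 1) to predict each component's quintile mean.
7. Keep the cutoff that wins five-fold cross-validation on the training trials. It typically falls around 27 Hz and sometimes reaches 40 Hz.
8. Score the locked-away trials as 1 − (summed squared prediction errors ÷ summed squared deviations from the mean response). Shuffled labels give you the chance level.

Most of the variance will still be left over, and it represents whatever these two features fail to predict. Use the tuned predictor for your state-dependent part, and set the noise variance to its residual variance on the locked-away trials.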